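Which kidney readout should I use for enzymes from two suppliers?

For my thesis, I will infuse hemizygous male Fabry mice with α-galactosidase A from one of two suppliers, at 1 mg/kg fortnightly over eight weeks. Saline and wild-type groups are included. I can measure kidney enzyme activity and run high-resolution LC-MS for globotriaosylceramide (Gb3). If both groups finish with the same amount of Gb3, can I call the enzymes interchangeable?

No. Expect both to finish near half the saline total, even if their kidney activities differ severalfold. Non-hydroxylated Gb3 responds to this treatment, whereas Gb3 carrying one or two extra hydroxyls essentially does not, and that pushes the totals together.

Extract the three classes using the 15.9949 Da spacing per hydroxyl and a 2 ppm window. Convert to amounts per unit protein using an internal standard, and add up each class for every animal. Plot the classes and total as percentages of saline, with wild type showing what is normal.

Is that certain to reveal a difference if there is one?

No. Arithmetic says that a constant pool shrinks relative differences, but it has not been established that removing it separates real preparations better. You will, however, see what the remainder consists of.

If much of it is non-hydroxylated, look into dose and delivery. If the hydroxylated classes are substantial and still at saline levels, report them individually and start by trying the supplier comparison on the non-hydroxylated sum, with the total beside it.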